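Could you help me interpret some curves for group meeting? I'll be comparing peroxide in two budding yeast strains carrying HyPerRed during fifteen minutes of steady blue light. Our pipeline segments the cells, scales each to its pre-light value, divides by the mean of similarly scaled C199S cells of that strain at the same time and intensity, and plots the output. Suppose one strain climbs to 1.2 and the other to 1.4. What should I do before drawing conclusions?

Read the curves directly: peroxide would be rising in both strains, with a larger relative response in the one reaching 1.4.

Trouble arises when HyPerRed traces from continuously blue-lit yeast are raw or only scaled to baseline. Those stay briefly level and then sink despite rising peroxide, probably because of bleaching. Your pipeline already divides by peroxide-insensitive C199S cells matched for time and intensity, which removes the shared fading. Dividing again would overcorrect and inflate the rise. Label the axis as a relative change and present the plots as they come.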